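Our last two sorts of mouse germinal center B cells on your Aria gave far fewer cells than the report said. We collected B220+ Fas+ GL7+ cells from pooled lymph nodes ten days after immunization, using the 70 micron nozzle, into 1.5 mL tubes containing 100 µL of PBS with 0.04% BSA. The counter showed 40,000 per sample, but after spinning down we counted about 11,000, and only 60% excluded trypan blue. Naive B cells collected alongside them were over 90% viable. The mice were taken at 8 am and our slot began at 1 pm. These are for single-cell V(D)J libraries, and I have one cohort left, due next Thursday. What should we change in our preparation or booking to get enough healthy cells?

Most likely the cells are dying during the five hour wait, with the sort and spin adding to the losses. Germinal center B cells apoptose quickly outside the tissue, so your healthy naive cells argue against an instrument fault. For Thursday, I would make these changes:

1. Book a morning slot or take the mice later, aiming to sort within two hours of harvest. Dissociate gently and keep everything on ice in medium with 2 to 5% FBS.

2. Request the 100 micron nozzle at about 20 psi, with sample and collection cooling. It is gentler but slower, so allow twice the sorting time.

3. If sorting would exceed 30 minutes per sample, first deplete IgD and CD3 positive cells magnetically. Include a viability dye, since dying cells can still fall in your gate.

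4. Collect into 1.5 mL low-binding tubes precoated with FBS and containing 300 to 500 µL of HEPES-buffered RPMI with 20% FBS. Your current buffer offers little protection against sticking or death. Have us check drop delay and stream aim with those tubes.

5. Top up with PBS containing 0.04% BSA and spin once at 300 to 400 g for 7 minutes at 4°C in a swinging bucket. Leave about 40 µL, as the pellet will be invisible, and keep EDTA out of the final suspension.

6. Count a small aliquot, preferably with AO/PI, and load within 30 minutes. Aim for at least 85% viability. On 10x, loading 16,000 to 20,000 cells typically recovers about 10,000.

Before then, rehearse with Peyer's patches from a spare mouse, which have germinal centers without immunization. Count before and after spinning. Low numbers beforehand suggest stream alignment or cell rupture, while a drop afterward implicates the spin.

If recovery remains poor, add hashtag antibodies during staining and pool samples into one collection tube, since a larger pellet is easier to recover.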